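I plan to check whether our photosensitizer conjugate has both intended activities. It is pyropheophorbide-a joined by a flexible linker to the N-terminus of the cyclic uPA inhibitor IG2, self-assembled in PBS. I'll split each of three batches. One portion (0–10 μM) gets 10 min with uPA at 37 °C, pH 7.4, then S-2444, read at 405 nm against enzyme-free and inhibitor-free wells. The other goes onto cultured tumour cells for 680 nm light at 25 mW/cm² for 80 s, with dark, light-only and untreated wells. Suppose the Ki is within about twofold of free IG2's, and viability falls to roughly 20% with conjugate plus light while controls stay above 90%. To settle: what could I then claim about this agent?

The two readouts test the two halves of the molecule on the same batches. Pyropheophorbide-a absorbs strongly near 405 nm, but this adds an essentially constant background, which enzyme-free wells at each concentration will remove. Using initial rates of p-nitroaniline release also cancels a fixed offset, so the colour should not distort the Ki. A value within twofold of free IG2's is close to ordinary assay variation and means that attachment and assembly have cost little inhibitory potency.

The light dose is 25 mW/cm² × 80 s, or 2 J/cm². Viability above 90% in the dark and light-only wells shows that neither the conjugate nor the illumination does much harm alone. The fall to roughly 20% needs both, as expected for photodynamic killing.

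I could therefore claim that the agent has both intended activities in vitro. It inhibits uPA about as well as free IG2, and it reduces tumour cell viability by roughly 80% under 680 nm light, with little dark toxicity at the concentration tested.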